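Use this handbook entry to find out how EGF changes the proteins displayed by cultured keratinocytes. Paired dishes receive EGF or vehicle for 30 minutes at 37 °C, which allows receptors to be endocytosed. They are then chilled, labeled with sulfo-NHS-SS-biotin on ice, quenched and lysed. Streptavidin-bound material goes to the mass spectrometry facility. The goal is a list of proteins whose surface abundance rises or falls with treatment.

The usual approach is to capture everything biotinylated and compare intensities, and its flaw is that beads cannot tell where a labeled protein was. That matters when cells are labeled, warmed and stripped with MesNa, because surviving surface biotin then passes for uptake. Such experiments need a never-warmed, stripped control and sometimes a free streptavidin block, which needs local checking because results vary between labs.

Here, labeling comes after the warm incubation, and nothing is stripped. Surface biotin is the intended signal, so proceed with ordinary capture.

1. Chill the dishes for 10 minutes and rinse with cold PBS containing calcium and magnesium. Cold halts trafficking, and rinsing removes amines that would consume the reagent.
2. Label with freshly dissolved reagent at 0–4 °C, treating all dishes equally. The reagent hydrolyzes in water, so old solutions label poorly. Leave one dish unlabeled to reveal nonspecific bead binding.
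3. Quench with cold glycine buffer and wash. This prevents unreacted reagent from tagging cytoplasmic proteins at lysis.
4. Extract in RIPA for 20 minutes, omitting reductants because they would cut the linker.
5. Spin at 18,000 × g for 10 minutes to remove debris, and take equal amounts of protein so that samples are comparable.
6. Dilute 1:4 in PBS with protease inhibitors to lower the detergent concentration and limit degradation, then bind to immobilized streptavidin.
7. Wash with detergent and high salt to remove loosely associated proteins.
8. Release the captured proteins with 150 mM MesNa in PBS with 0.1% Triton X-100, which cleaves the disulfide.
9. Submit independent replicates, exclude proteins that are not enriched over the unlabeled sample, and calculate EGF-to-vehicle ratios.

Report these ratios as changes in surface abundance. A decrease could reflect endocytosis, shedding or reduced delivery, but the comparison answers the question as posed.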